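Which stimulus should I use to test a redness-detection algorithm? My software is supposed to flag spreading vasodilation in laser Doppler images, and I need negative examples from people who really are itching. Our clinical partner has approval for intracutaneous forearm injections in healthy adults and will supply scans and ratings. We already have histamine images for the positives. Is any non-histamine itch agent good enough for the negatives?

Most people would reach for cowhage, but injecting it would fill your negative class with positives. It is nearly flare-free only on spicules. The injected extract produces around ten times the vasodilated area, probably because the liquid reaches deeper mechano-insensitive C-fibres, which drive axon-reflex flare. Injected chloroquine flares too.

Ask for β-alanine at 8.9 mg/mL and BAM8-22 at 0.04 mg/mL, in synthetic interstitial fluid at pH 7.4. Both largely spare those fibres. BAM8-22 may leave a little local erythema through histamine release, which does not disqualify this low dose.

Have your partner inject 50 µL per site, at least 10 minutes apart, with a vehicle control. Scan at baseline, 1.5 minutes and 3.5 minutes. Multiply the count of pixels above baseline noise by the pixel area and keep the larger value. Start with a cutoff near 1 cm², checked against your vehicle and histamine images.

Evidence is limited and individuals differ, so pilot first. Review anything that spreads or has peak itch below 1 out of 10 before labelling it.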